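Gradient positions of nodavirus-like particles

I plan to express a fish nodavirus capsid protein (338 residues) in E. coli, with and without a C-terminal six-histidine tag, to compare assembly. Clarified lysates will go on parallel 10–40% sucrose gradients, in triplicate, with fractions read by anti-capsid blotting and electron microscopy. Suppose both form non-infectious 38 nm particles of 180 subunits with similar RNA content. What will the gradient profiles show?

The two profiles should show a particle peak in essentially the same fractions, well into the gradient, with electron microscopy finding 38 nm particles in both. Any unassembled capsid protein will remain near the top.

Position in this kind of gradient depends on buoyant mass and frictional drag, and the two particles are closely matched in diameter, subunit number and RNA content. The only built-in difference is the tag. Six histidines add about 0.8 kDa to a subunit of roughly 37 kDa, or about 150 kDa to a protein shell of roughly 6.7 MDa. That is around 2%, and a slightly smaller share once the RNA is counted. For a band travelling 5 cm, it would mean a shift of roughly a millimetre at most, which is less than the width of the band or a typical fraction.

The triplicates should therefore overlap in peak position. Peak heights may differ with expression or yield, so compare assembly efficiency using the proportion of each gradient's total capsid signal that lies in the particle peak.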